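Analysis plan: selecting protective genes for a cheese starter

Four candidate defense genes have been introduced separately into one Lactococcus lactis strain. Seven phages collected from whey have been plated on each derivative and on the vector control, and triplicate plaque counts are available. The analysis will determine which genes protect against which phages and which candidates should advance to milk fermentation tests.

The conventional analysis would discard genes with plating efficiencies near one, but a gene that lowers progeny yield can leave plaque counts intact in every replicate. We will therefore measure liquid replication for all 28 pairs before discarding any candidate.

After confirming equal growth rates, we will infect identically prepared, density-matched exponential cultures at 0.001 to 0.01 phage per cell. Equally dosed cell-free medium will provide the input titer. Pilot time courses, starting around three hours, will identify when controls have amplified at least a hundredfold but have not plateaued. Samples will be cleared of cells and titered on one permissive, defense-free host.

We will calculate R = final titer / input titer and report log10(control R / candidate R), with its mean and uncertainty across at least three biological replicates. Candidates will be ranked within each phage, and clear protection in either assay will keep them eligible.

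Evidence favoring liquid assays is limited to one abortive-infection family in enteric bacteria. We will check its relevance to Lactococcus by tabulating both assays together.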